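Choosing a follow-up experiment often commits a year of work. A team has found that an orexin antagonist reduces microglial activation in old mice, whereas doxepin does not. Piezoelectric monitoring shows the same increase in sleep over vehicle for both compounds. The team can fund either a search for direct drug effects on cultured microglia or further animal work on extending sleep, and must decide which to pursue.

The usual reasoning dismisses sleep duration and funds the cultures, but it trusts a match that may be false. Piezo scoring can mistake sedated wakefulness for sleep, especially under doxepin, making a benefit of sleep look like a direct drug action.

Before committing funds, record EEG/EMG under vehicle and both drugs at the original doses and dosing time. Compare total and NREM sleep between drugs. Only confidence intervals excluding differences that are substantial relative to the gain justify treating duration as insufficient. Otherwise, keep both projects open and rematch doses using EEG.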